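To estimate how strongly people correct their movements, researchers regress the change in error on the preceding error. Across a whole session, large early errors from learning the task dominate the fit, concealing the higher rate of the later, settled trials.

Transcript assays in Arabidopsis carrying extra thiamin genes also merge unlike contributions. Productive lines can look silenced, probably because reduced native expression offsets the added copies. In both, one number misrepresents the component of interest.

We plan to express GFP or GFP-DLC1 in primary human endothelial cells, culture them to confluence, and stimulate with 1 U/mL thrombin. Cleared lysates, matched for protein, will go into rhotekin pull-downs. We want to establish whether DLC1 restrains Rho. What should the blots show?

A lysate combines pools that may behave differently, letting the dominant ones set the answer. Basal Rho is submerged as the settled trials are, but must be separated by position instead of time. Expect strong activation in both lanes, wrongly suggesting that DLC1 does nothing. It can in fact abolish the basal response while sparing total RhoA-GTP.

1. Coexpress the active-Rho relocation sensor dT-2xrGBD with GFP, GFP-DLC1 or catalytically dead DLC1.
2. Seed at equal density on fibronectin-coated glass.
3. Image by total internal reflection fluorescence (TIRF) every 10 seconds, for 3 minutes before thrombin and 12 afterward.
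4. Subtract background and normalise each footprint to its resting mean.
5. At 2 minutes, look for a rise in both controls that is missing with DLC1.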